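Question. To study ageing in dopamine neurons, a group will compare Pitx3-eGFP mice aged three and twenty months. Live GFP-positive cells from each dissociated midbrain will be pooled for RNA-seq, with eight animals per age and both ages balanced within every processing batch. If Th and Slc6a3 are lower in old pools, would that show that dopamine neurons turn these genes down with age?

Model answer. Batch confounding is excluded by the balanced design. However, one indicator is being equated with one identity in two biological states. Where it admits several populations, changing proportions can masquerade as changing behaviour. Thus cytokinin can seem to promote infection of chickpea roots when pink nodules are counted, because it induces pink but uninfected lookalikes.

Pitx3-eGFP also admits Slc6a3-low neurons, roughly half non-dopaminergic. Although only about a tenth of labelled cells in tissue, they can dominate an adult sort. If old dopamine neurons survive isolation less well, both transcripts would fall without any cell changing its expression. Downregulation therefore would not follow.

The group should index-sort and sequence single cells, sum counts per animal from clusters co-expressing Th, Slc18a2 and Slc6a3, and compare ages within those clusters. At each age, it should check sorted proportions and expression against sections spanning the midbrain, midline included.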